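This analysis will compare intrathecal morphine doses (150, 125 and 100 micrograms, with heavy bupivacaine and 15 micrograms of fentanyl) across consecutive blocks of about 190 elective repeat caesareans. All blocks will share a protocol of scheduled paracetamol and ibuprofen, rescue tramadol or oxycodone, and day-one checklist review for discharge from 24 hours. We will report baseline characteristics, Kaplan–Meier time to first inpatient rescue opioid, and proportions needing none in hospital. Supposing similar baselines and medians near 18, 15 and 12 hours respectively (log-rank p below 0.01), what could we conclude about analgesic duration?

Because only inpatient doses are recorded, we need to consider whether discharge could pass for lasting analgesia. No woman goes home before 24 hours, however, and all three medians fall well before then. Each curve therefore crosses 50% while everyone is still under observation, so discharge cannot have produced the differences in medians. Later discharges are censored under the same rules in every block. The proportion needing no rescue does depend on length of stay, and describes the hospital period only.

The blocks are sequential rather than randomised, but similar baselines, identical background analgesia and an orderly gradient support dose as the explanation, and the log-rank result makes chance unlikely.

We would conclude that lower intrathecal morphine doses are associated with shorter analgesia, measured as time to first rescue opioid. Median duration falls by about three hours per 25 microgram reduction, so 150 micrograms provides roughly six hours more than 100 micrograms under this regimen.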